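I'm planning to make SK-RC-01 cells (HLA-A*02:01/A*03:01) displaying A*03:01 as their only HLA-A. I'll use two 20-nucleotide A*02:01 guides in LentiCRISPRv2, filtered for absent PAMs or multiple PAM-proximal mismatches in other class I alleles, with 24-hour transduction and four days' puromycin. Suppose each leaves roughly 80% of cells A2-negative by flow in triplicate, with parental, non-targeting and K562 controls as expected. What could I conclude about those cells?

Let's start with what the stain measures, which is loss of the A2 epitope. Two guides giving the same loss, with non-targeting cells unaffected, point to on-target editing.

Could we have hit A*03:01 too? The alleles are similar, and lentiviral Cas9 keeps working long after selection. But we filtered on the features Cas9 tolerates least. A missing PAM or several seed mismatches usually reduces cutting by orders of magnitude, and both guides would have to overcome that in a large share of cells to spoil both pools. That is unlikely.

Could an in-frame edit remove the epitope while leaving A2 on the surface? It might in occasional cells, but most indels shift the frame, and many of the rest disrupt folding. That won't explain 80% loss with two different guides.

So we can conclude that roughly 80% of each pool has lost surface A2, and those cells very likely retain A*03:01 as their only surface HLA-A. Since retention is so far inferred, we should co-stain for A3 when sorting away the remaining 20%, collecting A2-negative, A3-positive cells. We will then have a mixture of edits, with HLA-B and HLA-C expected to remain.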